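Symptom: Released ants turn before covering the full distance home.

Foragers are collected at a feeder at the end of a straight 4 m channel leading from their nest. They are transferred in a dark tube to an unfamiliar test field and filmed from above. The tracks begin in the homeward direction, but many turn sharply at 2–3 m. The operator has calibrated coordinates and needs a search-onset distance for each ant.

What a first sharp turn means depends on the shape of the outbound route. After a route with a bend, it can mark a change to the next leg, even where trail chemicals and known views are missing. Such changes can occur after only 40–80% of the distance to the bend, so they are recognised by testing whether the headings that follow cluster on the next leg's bearing.

Here the ants walked one straight channel. With no second leg to take up, the conventional first-turn criterion applies. Score the tracks as follows.

1. Record the channel's inbound bearing. Plot the fictive nest 4 m from the release point along that bearing.

2. Inspect each track for tracking jumps, and correct them against the video so that they are not mistaken for turns.

3. Locate the earliest turn of more than 60° after which the ant keeps its new course for at least 20 cm. Mark this as search onset, using the same thresholds for every animal.

4. Calculate the onset distance as √(Δx² + Δy²), where Δx and Δy are the offsets from release to that point. Divide by 4 m to express it as a fraction of the route.

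5. Confirm the initial orientation. Run a Rayleigh test on the release-to-turn headings, with Z = nr², where n is the ant count and r is the mean resultant length. Check that the mean heading's 95% confidence interval contains the inbound bearing.

6. Summarise the distances and their spread by colony. List ants that leave the frame without turning separately, since their distances are only lower bounds.

Keep the short runs in the dataset. Trail-following ants may cover only part of the homeward distance after displacement, possibly because pheromone is absent, although that explanation is uncertain. A turn at 2–3 m can be reported as search onset in this setup.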